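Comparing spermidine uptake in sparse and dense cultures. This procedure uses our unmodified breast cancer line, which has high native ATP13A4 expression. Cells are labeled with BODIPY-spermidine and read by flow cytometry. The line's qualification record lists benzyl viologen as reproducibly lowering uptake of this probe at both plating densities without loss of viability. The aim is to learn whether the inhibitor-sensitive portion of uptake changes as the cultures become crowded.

Fluorescence builds up as cells take in labeled polyamine, probably by endocytosis followed by pumping into the cytosol. Surface-bound probe and autofluorescence also contribute. Subtracting a blocked sample isolates the drug-sensitive portion, provided that the drug works in those cells.

That condition can fail when benzyl viologen is carried into a different line overexpressing ATP13A4, where uptake may continue unchanged and the competing substrate MGBG is the better choice. Here, uptake is native and the drug is qualified for this line, probe and pair of densities. Use benzyl viologen as usual.

1. Plate vehicle, blocker and unlabeled wells at each density. Each density needs its own background because crowding can alter cell size and autofluorescence.
2. Prepare medium with heat-inactivated serum to limit oxidation of the probe. Leave out aminoguanidine, which also inhibits the nitric oxide synthase that supports endosomal uptake.
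3. Pretreat with 1 mM benzyl viologen or vehicle for 90 minutes. Match the timing across plates so that exposure cannot explain a difference.
4. Add 1 µM BODIPY-spermidine for two hours, then wash to remove free probe.
5. Measure mean fluorescence in live single cells and record viability, since damaged cells can distort the signal.
6. Subtract background, then calculate vehicle minus treated fluorescence at each density. Compare these differences across independent cultures to account for variation between days.

Report the result as benzyl viologen-sensitive uptake. Do not label it ATP13A4 activity, because blockade may be incomplete and the drug's target is uncertain. No change of blocker is needed for this procedure.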